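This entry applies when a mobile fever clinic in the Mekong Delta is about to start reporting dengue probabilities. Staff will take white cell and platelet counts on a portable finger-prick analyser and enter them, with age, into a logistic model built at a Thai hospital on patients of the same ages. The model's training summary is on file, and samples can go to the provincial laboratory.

1. Obtain prevalence π from confirmed diagnoses, ideally for everyone scored. Expectation-maximisation on the scores typically overestimates it by about a fifth, and their less biased average is still unreliable locally.

2. Add ln[π/(1 − π)] − ln[t/(1 − t)] to each prediction's log-odds, where t is training prevalence. With whole-population prevalence, this usually improves calibration.

3. Cross-validate on at least 100 consecutive diagnosed patients, estimating π without those held out, because some sites do not benefit.

4. Compare calibration, and retain the adjustment only if deviance (−2 × log-likelihood) decreases.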